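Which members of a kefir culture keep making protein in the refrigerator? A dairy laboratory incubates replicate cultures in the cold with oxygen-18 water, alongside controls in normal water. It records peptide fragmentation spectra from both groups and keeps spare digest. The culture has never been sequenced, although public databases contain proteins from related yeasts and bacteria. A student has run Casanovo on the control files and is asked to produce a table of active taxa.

Question 1. What would the table get wrong if the student simply searched every prediction?

It could understate the activity of some taxa and attribute label to others by mistake. Most raw predictions may be wrong, and some differ from a true peptide in just a few residues while weighing the same. These were shaped to fit the spectra, so they can rank above both the truth and the decoys. Once one has captured a spectrum, striking it from the output merely leaves a gap.

Question 2. How should the analysis be run?

The decisive move is to exclude those rivals in advance. Pool the control predictions and build the database only from scores above 0.99. Although some correct entries disappear, more may win back their spectra. If any samples are heavily labeled, remeasure them in an equal mixture with control digest to supply reference identifications. Search the entries as whole peptides, without enzymatic cleavage, at a 1% false discovery rate, and quantify oxygen-18 with MetaProSIP. Place peptides by lowest common ancestor, counting leucine and isoleucine as one residue, and list taxa having at least three replicated peptides. Follow up unplaced labeled peptides and unlikely taxa with similarity searches. A scarce organism missing from the table may still be active.

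Question 3. How can the student tell whether the threshold suits kefir?

It has been established for few communities, so she should repeat the whole search with several thresholds and examine the reassigned spectra. Refiltering one result shows only losses. The best threshold maximizes labeled peptides that are seen in at least two samples and match plausible reference proteins. She should also append tryptic peptides from an organism absent from the culture. With E foreign identifications, T target identifications and a foreign-to-target database ratio r, the estimated false discovery proportion is E(1 + 1/r)/(T + E), and about 1% is attainable. This overlooks close variants, so she should report the fraction without a reference match as well.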